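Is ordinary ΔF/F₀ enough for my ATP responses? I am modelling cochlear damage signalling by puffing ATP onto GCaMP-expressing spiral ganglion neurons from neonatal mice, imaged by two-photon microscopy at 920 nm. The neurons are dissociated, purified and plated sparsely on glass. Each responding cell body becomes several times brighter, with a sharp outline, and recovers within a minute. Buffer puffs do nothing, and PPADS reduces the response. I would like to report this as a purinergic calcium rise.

Yes, it is. Extra caution is needed in excised cochlear epithelium, which can show minute-long, PPADS-sensitive brightening without any indicator, presumably because shrinking supporting cells change its optics. That preparation needs identically damaged, indicator-negative controls. Your neurons sit alone on glass, however, with no epithelium to produce the effect. Outline each cell body, subtract nearby background, take F₀ from the 30 seconds before the puff, and calculate (F − F₀)/F₀. Compare peaks within cells before and during PPADS, use drug-free repeats to check desensitisation, and report the calcium response.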